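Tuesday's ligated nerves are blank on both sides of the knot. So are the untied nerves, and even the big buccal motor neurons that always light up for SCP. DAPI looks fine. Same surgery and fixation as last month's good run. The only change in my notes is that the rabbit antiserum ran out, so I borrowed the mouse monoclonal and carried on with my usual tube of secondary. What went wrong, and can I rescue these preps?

Your usual secondary is almost certainly anti-rabbit, and it won't recognize the mouse monoclonal. Blank buccal motor neurons point to failed detection, so the ligations may be perfectly good. Check the label on the tube, but I'd expect you can rescue these preps, because the peptide is fixed in place and the monoclonal is probably still bound.

If they're mounted, soak the coverslips off in PBS, then wash for a few hours in several changes of PBS with 0.3 to 0.5% Triton. Reblock for an hour or two in 5% normal serum from the new secondary's host. Add anti-mouse secondary at about 1:200 to 1:500 for one to two nights at 4°C for whole mounts, or two hours at room temperature for sections, then wash and remount. Check the monoclonal's isotype first, since an IgM is best detected with anti-IgM and a subclass-specific secondary must match. The easiest route is to borrow the lender's secondary and ask for their dilutions.

Try one buccal ganglion first, keeping the nerves cold in PBS with 0.02% azide. If the motor neurons light up, process the ligated and untied nerves together. Preps in glycerol should recover well, while those in hardened or resin mountant are less certain.

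If the ganglion stays blank or weak, repeat the primary for two to three days before the anti-mouse. This is especially worthwhile if you used your rabbit dilution, because hybridoma supernatant often needs something like 1:10 to 1:100. Include a freshly fixed ganglion. If that also fails with a proven secondary, suspect the monoclonal aliquot or its compatibility with your fixative, and restain the same preps with new rabbit antiserum and your usual secondary.

Once it works, compare the two sides of the knot within this batch, and avoid pooling intensities with last month's, since the antibodies will differ in brightness and may recognize the SCPs differently.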